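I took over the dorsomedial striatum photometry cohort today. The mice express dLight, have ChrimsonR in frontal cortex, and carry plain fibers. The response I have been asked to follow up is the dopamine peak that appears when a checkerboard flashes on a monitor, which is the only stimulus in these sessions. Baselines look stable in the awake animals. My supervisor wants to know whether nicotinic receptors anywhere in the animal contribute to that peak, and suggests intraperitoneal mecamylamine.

Is there any reason to distrust an injection here? The case I know about is dopamine evoked by optogenetic stimulation of corticostriatal terminals. That response can survive 10 mg/kg systemically even though infusion at the fiber removes much of it, so it calls for an optofluid cannula.

These mice have the opsin, but their trigger is a picture on a screen. Visually evoked dopamine is sensitive to systemic mecamylamine, and I have not been asked to locate the receptors. The injection fits the job, and the existing fibers will do.

My plan is as follows.

1. I will habituate the mice to handling and prepare fresh mecamylamine in sterile saline for a dose of 10 mg/kg.
2. I will record a baseline block of checkerboard trials, fixing the contrast, screen position, trial spacing and photometry power for the whole experiment.
3. I will inject intraperitoneally, allow the same absorption interval in every session, and replay the block.
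4. Each mouse will get an equal volume of saline on another day, with half receiving saline first. That will reveal how much the response fades through habituation, bleaching or injection stress.
5. I will measure the peak within two seconds of checkerboard onset. If I use z-scores, both blocks will share one mean and standard deviation.
6. I will calculate 100 × post-injection peak / baseline peak and make a paired comparison of drug and saline.

I expect to lose roughly half of the response or a little more. I should watch alertness and eyelid opening, since the drug has peripheral effects and the mice need to see the screen.

If the drop exceeds that on saline days, I will report that the visual response is sensitive to systemic nicotinic blockade, without placing the receptors in the striatum. I can book the rig now.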